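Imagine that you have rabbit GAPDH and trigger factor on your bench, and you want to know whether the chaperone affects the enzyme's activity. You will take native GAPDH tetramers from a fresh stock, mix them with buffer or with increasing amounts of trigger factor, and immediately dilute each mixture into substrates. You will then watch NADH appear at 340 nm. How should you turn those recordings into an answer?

Your first thought is probably to measure initial rates. Before we do, let's remember when that gets people into trouble with these two proteins. If you unfold rabbit GAPDH and refold it with trigger factor, the chaperone holds largely folded monomers and competes with their assembly. Activity appears after a lag, which gets longer as you add chaperone. In that experiment, you have to wait and measure the steepest straight part of the trace.

Now look at what is going into our cuvette. This enzyme comes from a native stock. It has never been denatured, and it arrives as an active tetramer. We have no pool of refolding monomers waiting to find partners, so your first thought is right.

Here is how you do it. Bring the assay buffer and substrates to the same temperature for every run. Keep the amount of GAPDH constant, and balance the volume of chaperone storage buffer so that trigger factor is the only thing you vary. Prepare a blank without GAPDH to measure any background drift.

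Start each reaction, mix promptly, and record the early linear rise, before much substrate has been used. Fit a line and subtract the blank's slope. If you want an absolute rate, divide the absorbance change per minute by the path length in centimetres and by NADH's extinction coefficient, 6,220 per molar per centimetre. That gives you moles per litre per minute.

Repeat each condition with independently prepared mixtures, so that you know your scatter. Then divide the rate with trigger factor by the rate without it, and plot that ratio against chaperone concentration. A ratio that stays at one, within your scatter, means you have detected no effect. A reproducible departure means that the added chaperone affects the activity of the native enzyme. For this experiment, use the initial rates and read the comparison at face value.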